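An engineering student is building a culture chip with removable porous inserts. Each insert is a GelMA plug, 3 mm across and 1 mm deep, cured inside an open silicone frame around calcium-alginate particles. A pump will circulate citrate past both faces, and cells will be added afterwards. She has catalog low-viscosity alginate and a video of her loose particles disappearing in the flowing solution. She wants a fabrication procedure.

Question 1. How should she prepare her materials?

Shorten the alginate to about 16 kDa before turning it into particles. To do so, she should keep a covered 20 mg/mL aqueous solution stirring at 80 °C for three days. Next comes dialysis against water in 3.5 kDa tubing, because a 12–14 kDa cutoff could let the product escape. She then freeze-dries it, which takes 8–10 days for 20 g and less for a small batch.

Question 2. Why does the video not justify using the powder as purchased?

It shows only that citrate strips out the calcium crosslinks. In an insert, the released chains still have to diffuse through cured GelMA, which probably holds back long ones. A low-viscosity product can be around 170 kDa and remain after days of washing. Pumping refreshes the liquid at each face, but does not make the chains any smaller.

Question 3. How should she finish the inserts and decide whether they are ready?

She redissolves the treated alginate at 20 mg/mL, sets it in 13 mg/mL calcium chloride, and blends for 30 seconds. After a gentle five-minute spin, she discards the liquid. The wet particles go into 10% w/v GelMA with LAP photoinitiator, at 16 g per gram of dry GelMA. She fills the frames, cools them to 5 °C for 15 minutes, and illuminates at 365 nm and 10 mW/cm² for ten minutes. She then circulates 55 mM sodium citrate in phosphate-buffered saline at 37 °C for 48 hours and flushes it out. Only cell-free inserts tolerate this long wash.

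The supporting evidence is qualitative, and outcomes elsewhere are mixed. She should therefore build pilots from fluorescein-labeled alginate, both heated and unheated, and view their cores before and after leaching. Persistent signal calls for more washing and, if available, gel permeation chromatography to check chain length. Softness cannot establish removal, and pore connectivity must be tested separately.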